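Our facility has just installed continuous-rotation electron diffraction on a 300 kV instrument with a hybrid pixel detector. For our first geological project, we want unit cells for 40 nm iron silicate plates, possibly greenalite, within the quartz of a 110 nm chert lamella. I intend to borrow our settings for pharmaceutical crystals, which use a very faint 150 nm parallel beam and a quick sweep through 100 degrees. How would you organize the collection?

Add an exposure before the sweep to turn the surrounding quartz amorphous. Your gentle settings would keep it crystalline, and the software would probably find the quartz cell. Masking that lattice still leaves spots from electrons diffracted by both crystals. Quartz succumbs faster than greenalite, so irradiation can remove both contributions.

Calibrate and complete any texture or valence work beforehand. Take a stationary reference frame, then illuminate the plate and its surroundings at ordinary imaging intensity, including all quartz that will rotate into the beam. Tighten the illumination gradually if necessary, short of full focus. Stop once quartz reflections have become a halo near 4 Å. Verify at the reference tilt that the plate's spots have not moved and no new ones have appeared.

Now run your faint sweep, treating again if quartz spots return. Include an edge-on view and resolve 0.43 nm⁻¹, because greenalite needs the roughly 23 Å superlattice as well as 7.2 Å layers.

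No threshold dose is established, so sacrifice one plate as a check. If it fades alongside quartz, use low-dose nanobeam on plates spanning the lamella.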